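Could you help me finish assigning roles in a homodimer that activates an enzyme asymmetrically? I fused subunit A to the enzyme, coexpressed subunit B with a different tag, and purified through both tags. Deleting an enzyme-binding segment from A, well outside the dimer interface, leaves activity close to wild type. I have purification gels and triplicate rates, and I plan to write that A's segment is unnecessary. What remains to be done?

Establish first that this mutant survives the assay intact. Losing an enzyme contact can free B after purification, and B then forms wild-type dimers that may cover for the deletion.

Measure each construct's mass by size exclusion with multiangle light scattering, using your assay temperature and buffer. If the active mutant remains a single species of the predicted mass, your conclusion is supported. If free dimers or larger assemblies appear, withhold it and examine the reciprocal deletion. Should that one be intact and active, A's segment is sufficient.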